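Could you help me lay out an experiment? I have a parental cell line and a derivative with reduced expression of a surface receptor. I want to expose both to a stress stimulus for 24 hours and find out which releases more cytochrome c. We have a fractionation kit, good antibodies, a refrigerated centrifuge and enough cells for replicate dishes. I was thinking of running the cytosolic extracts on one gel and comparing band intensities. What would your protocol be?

Plan to compare what the mitochondria lose, because the cytosol shows only the released protein that is still there at harvest. In mouse N13 microglia given soluble amyloid β for 24 hours, the wild type loses roughly a third more mitochondrial cytochrome c than a P2X7-low variant, yet has slightly less in its cytosol. Shed microvesicles are the likely route out, though injured cells could also leak protein and drop debris. The mismatch is established for that pair only, so treat it as something to check in yours.

1. Plate 10^6 cells per 10 cm dish, with replicate treated and untreated dishes for each line.

2. After 24 hours of treatment, prepare mitochondrial and cytosolic fractions. Blot both at equal cell equivalents, and confirm that the cytosol is free of mitochondrial contamination.

3. Normalise mitochondrial cytochrome c to a marker such as VDAC, once you have confirmed that treatment leaves the marker unchanged.

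4. Calculate each line's loss. I would start with 100 × (1 − treated/untreated). This is your main comparison, although degradation or reduced synthesis can make it differ from true release.

5. Check the balance in the same units per cell, setting the amount gained by the cytosol against the amount lost by the mitochondria. A shortfall means the cytosol misses protein. It cannot tell you whether export, injury or degradation is responsible.

6. If you want to look outside the cells, treat parallel wells of 5 × 10^5 cells. Clear the medium at 800 × g for 10 minutes, then spin the supernatant at 10,000 × g at 4°C, trying 30 minutes first. Lyse the pellet, add 1 µg of carbonic anhydrase as a loading standard, and blot. This is only semiquantitative, and debris pellets along with vesicles.

If gain matches loss in both lines, with scatter well below the difference you care about, you can keep your cytosolic readout. Otherwise, rank the lines by mitochondrial loss.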